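Cup counting is intended to gauge how actively Hydra cells engulf liquid, since each actin cup can close into a vesicle. Under gadolinium, however, cups become abundant with no evident rise in labeled vesicles. Failed closure and poor dye signal are both possible explanations.

Solubility screening is intended to find drug powders that release quickly. A powder dried with cellulose can score well and still lose to a simple dry blend, probably because the drug must escape an insoluble matrix. Extra surfactant does not help. In each case, the indicator improves without a detectable gain in the result that matters.

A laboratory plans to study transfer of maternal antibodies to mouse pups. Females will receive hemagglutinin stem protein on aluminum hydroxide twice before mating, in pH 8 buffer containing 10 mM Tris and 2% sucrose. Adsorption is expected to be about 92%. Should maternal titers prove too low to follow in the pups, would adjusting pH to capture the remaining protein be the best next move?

This would polish an upstream score, which can be high however badly the subsequent steps go. More bound antigen is the equivalent of more cups or greater solubility, while antibody is the vesicle or released drug actually wanted. The laboratory could reach 99% and waste another round of breeding.

Experience with this antigen, though limited, implicates a variable that adsorption does not reveal. Alum in low-salt buffer is a poor immunizer, and near-physiological salt improves it at the same pH with similar binding, for reasons not established.

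Reformulate to a final 140 mM NaCl, 5 mM Tris and 2% sucrose. Confirm that the protein remains bound and folded, and standardize mixing and holding times. Before any mating, compare old and new preparations at three antigen doses with the same aluminum content, and adopt the one giving higher IgG.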